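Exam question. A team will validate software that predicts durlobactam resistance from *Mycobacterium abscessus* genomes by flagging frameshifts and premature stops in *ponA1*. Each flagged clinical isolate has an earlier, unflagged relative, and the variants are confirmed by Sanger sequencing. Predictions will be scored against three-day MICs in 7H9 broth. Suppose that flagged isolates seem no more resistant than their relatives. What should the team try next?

Model answer. The design treats one assay as the truth against which another is judged. When a reference method is blind to a trait, every correct detection by the new method is scored as a false alarm.

The reference here is broth, which can greatly underestimate durlobactam resistance. The software's accuracy would be understated, and a useful rule might be deleted. One could not deduce this from the gene's function, and the reason for it remains unknown.

The team should change the reference before changing the software. In laboratory strains, PonA1 loss gives an agar MIC more than sixteen times the parental value, although the broth MIC stays within twofold. Matching broth values therefore don't refute the predictions.

Each pair should be retested by agar dilution on 7H10, from 1 to at least 128 mg/L in twofold steps, beside drug-free wells and a susceptible control. Spots of 15 µL at an OD600 of 0.05 are read at five days. If the rule holds in these clinical backgrounds, flagged isolates should show a reproducible rise of at least fourfold, and the predictions should be rescored against those agar results.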